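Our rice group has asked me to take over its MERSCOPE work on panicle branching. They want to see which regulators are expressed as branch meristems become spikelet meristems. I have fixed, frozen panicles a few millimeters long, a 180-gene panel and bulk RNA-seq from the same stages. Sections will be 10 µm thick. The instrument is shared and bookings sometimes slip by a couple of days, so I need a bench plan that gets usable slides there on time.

The biggest decision is what I will call ready. Animal protocols wait until the section turns transparent, but young wheat inflorescences can remain visible after days of clearing and still decode well. Their walls probably survive the protease and detergent, and I expect the same of rice. I could miss every booking waiting for a change that never comes. Since the spots compete with autofluorescence, that is what I should watch.

1. I will cut extra sections, because even replicates differ in RNA quality, adhesion and transcript capture.
2. Ahead of hybridization, I will photograph each through the 10× objective in the DAPI channel and write down the illumination settings.
3. I will photobleach under 70% ethanol for 3–8 hours and repeat the photograph with nothing changed. Stubbornly bright slides get the longer times.
4. With hybridization and gel embedding done, I will give them a single day in clearing buffer plus proteinase K at 47 °C.
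5. I will switch to enzyme-free clearing buffer at 37 °C. This stage can last one to four days, which absorbs a delayed booking. I will not add fresh enzyme just because I can see panicles.
6. On the day itself, I will examine autofluorescence before any stain goes on, leaving time for another 3-hour bleach if it is still strong.
7. I will stain with DAPI and PolyT and check both under the microscope. If digestion is over, background is down and nuclei show clearly, the slide goes in.

Support for these timings is thin even in wheat, so my first rice run is a pilot. With no established brightness limit, I will set ours by matching photographs to transcripts per cell, blank barcode share, agreement with bulk RNA-seq and marker locations. Older, lignified panicles would need separate testing.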